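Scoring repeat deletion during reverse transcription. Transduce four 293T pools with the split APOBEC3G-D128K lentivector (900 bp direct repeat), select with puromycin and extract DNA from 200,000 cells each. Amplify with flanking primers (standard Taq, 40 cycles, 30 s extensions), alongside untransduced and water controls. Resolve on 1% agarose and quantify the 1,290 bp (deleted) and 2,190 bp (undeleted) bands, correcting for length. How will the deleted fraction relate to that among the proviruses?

The gel will reflect the proviruses only if both templates amplify equally well and neither turns into the other during PCR. Both assumptions are doubtful here.

The usual allowance for Taq is about a minute per kilobase. It can run faster, but 30 seconds is marginal for 1,290 bp and considerably worse for 2,190 bp. The difference compounds: if the short product grows 1.8-fold per cycle and the long one 1.7-fold, 25 exponential cycles distort their ratio roughly fourfold. An equal mixture would then read as about 80% deleted. Your length correction only accounts for the longer molecule binding 1.7 times as much stain.

The repeat adds a second problem. A strand that stops within one copy can anneal to the other copy in a later cycle and be completed. Jumping from the first copy to the second produces exactly the 1,290 bp molecule that you score as deletion during reverse transcription. Short extensions supply these unfinished strands, and 40 cycles allow plenty of time at the high product concentrations that favour mispairing. Your untransduced and water controls contain no repeat, so they will look clean regardless.

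Expect the measured deleted fraction to overestimate that among the proviruses, probably substantially. The long band may be faint or absent even when undeleted proviruses are common. Real deletion of a 900 bp repeat is likely to be frequent, so the result will look believable, and all four pools will share the bias. Use a processive polymerase with ample extension time and fewer cycles. Run the undeleted plasmid alone to reveal deletions made in the tube, plus known mixtures of both forms, all diluted into genomic DNA at realistic copy numbers. For a dependable fraction, use a Southern blot or droplet digital PCR comparing the sequence between the repeats with a vector sequence present once in both forms.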